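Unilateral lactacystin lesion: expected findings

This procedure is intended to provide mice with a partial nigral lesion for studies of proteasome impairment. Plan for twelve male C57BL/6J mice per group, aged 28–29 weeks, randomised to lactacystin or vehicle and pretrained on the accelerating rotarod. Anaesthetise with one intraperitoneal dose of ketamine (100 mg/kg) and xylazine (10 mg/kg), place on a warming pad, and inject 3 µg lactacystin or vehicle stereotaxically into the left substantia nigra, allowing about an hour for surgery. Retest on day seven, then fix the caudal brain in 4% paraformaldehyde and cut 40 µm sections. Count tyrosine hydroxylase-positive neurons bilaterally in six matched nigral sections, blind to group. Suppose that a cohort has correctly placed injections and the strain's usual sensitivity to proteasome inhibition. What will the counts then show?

Lactacystin converts to a reactive lactone that covalently inhibits the proteasome, and nigral dopamine neurons degenerate over the following days. Ketamine blocks NMDA receptors, so it might be suspected of protecting them. To mask the lesion, however, it would need to act through much of that period. A single dose is largely cleared from a mouse within a few hours, whereas proteasome inhibition and protein accumulation continue long afterwards, and the injury does not depend mainly on acute excitotoxicity. The anaesthetic is therefore unlikely to alter the outcome appreciably and needs no change.

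Vehicle-injected mice should have nearly equal counts on both sides, with at most slight loss near the needle track. Lactacystin-treated mice will probably fall from the rotarod sooner than controls, although behaviour will vary more than histology. At day seven, their counts will show a clear partial loss of tyrosine hydroxylase-positive neurons in the left substantia nigra, roughly 30–50% relative to the right side or to vehicle controls, greatest near the injection, with the right side largely spared.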